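A fly geneticist would naturally assume that a toxin mutated to be inactive leaves behaviour alone. Yet larvae expressing this control for neuronal silencing can be less attracted to pheromone than normal ones, possibly from indirect toxicity. Measure from them, and you miss part of the deficit. Any comparator that mimics the treatment narrows the gap you're trying to see.

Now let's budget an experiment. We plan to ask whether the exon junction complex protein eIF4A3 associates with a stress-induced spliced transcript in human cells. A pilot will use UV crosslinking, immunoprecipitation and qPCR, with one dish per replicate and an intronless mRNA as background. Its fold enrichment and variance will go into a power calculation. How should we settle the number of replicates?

Notice that the effect size is a distance from something we've only assumed to be blank, so any activity there shortens it. The intronless RNA is our mutated toxin. Imagine the target at fourfold over true background and the reference at threefold. You'd be planning around a ratio of about 1.3, and might order stacks of dishes or abandon the project. Replication would only make the wrong quantity more precise.

You can't assume that an intronless mRNA is unbound. As a class, they crosslink to eIF4A3 and Casc3, though more weakly than spliced RNAs. Some labs find individual ones negative, so let your pilot test yours.

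Give every lysate an input, a specific pull-down and an equal-antibody IgG control. Include confirmed eIF4A3 depletion, under which a real negative should stay at its original, near-IgG level. For the target, divide specific percent input by that same amplicon's IgG percent input, and calculate your replicate number from the mean and spread of those log ratios.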